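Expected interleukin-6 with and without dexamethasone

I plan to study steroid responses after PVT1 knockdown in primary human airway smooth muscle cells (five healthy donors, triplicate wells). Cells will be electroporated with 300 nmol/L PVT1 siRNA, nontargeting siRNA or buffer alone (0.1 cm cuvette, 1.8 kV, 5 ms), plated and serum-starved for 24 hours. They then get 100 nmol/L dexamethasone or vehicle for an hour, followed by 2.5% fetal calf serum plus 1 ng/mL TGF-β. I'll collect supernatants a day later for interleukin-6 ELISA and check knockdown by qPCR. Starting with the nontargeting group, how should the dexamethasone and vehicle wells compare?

Let's start with what the ELISA sees: interleukin-6 accumulated in the medium, which depends on how many cells are alive and how much each secretes. Serum and TGF-β should raise secretion, and 100 nmol/L dexamethasone should suppress it, provided we have cells to respond.

So we check the pulse. Putting 1.8 kV across 0.1 cm gives 18 kV/cm, a setting for bacteria. Mammalian cells usually get roughly 0.5 to 1 kV/cm for millisecond pulses. Induced membrane voltage scales with radius, so a cell of roughly 10 µm radius would nominally see over 20 V, when about 1 V opens pores. Over 5 ms we should expect irreversible rupture, and probably arcing in a salty buffer.

Could the controls mislead us? The buffer-only cells get the same pulse, so all groups would look alike. Uniformly low interleukin-6 could pass for absent steroid responsiveness, although empty wells would read the same.

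As written, we should expect both dexamethasone and vehicle wells to sit near the medium blank, with no interpretable difference and too little RNA for reliable qPCR. We should switch to a program for primary smooth muscle cells or to lipid transfection, and confirm attachment and viability against unpulsed cells. With healthy cultures, dexamethasone should lower interleukin-6 clearly, roughly by half or more.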